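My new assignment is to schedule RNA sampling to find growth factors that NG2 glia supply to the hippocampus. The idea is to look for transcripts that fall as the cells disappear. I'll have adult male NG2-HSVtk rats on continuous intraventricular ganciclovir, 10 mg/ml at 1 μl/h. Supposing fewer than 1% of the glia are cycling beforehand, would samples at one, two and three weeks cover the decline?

Those dates would miss it. Whatever the resting division rate suggests, this regimen takes out roughly 85% of hippocampal NG2 glia in these rats by day one, quite variably, and over 99% by day two. Cytokine expression rises within a day and neuronal damage is extensive by the second, so a falling transcript could reflect injured neurons. Labs report differing results, so I'll confirm our two-day depletion with infused-side NG2+/Olig2+ counts in drug- and vehicle-treated transgenic littermates. I'm moving RNA collection into the first 48 hours, with matching neuronal histology.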